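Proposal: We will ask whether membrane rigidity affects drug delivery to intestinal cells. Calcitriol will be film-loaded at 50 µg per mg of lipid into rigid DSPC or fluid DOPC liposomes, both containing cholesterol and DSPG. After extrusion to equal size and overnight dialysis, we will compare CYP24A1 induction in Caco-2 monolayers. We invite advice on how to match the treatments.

Review: The property being varied may also govern how much each carrier holds. When that happens, identical inputs become unequal doses once unincorporated material is removed. Here the rigid vesicles would bring less drug, and fluidity would get credit for better delivery.

The gap is known to be about thirtyfold. DSPC formulations retain around 2% of calcitriol and DOPC formulations around 60%, regardless of charge and despite similar sizes and zeta potentials. Denser chain packing probably accounts for it.

Quantify drug and lipid in every dialysed batch by reversed-phase chromatography, and match treatments on measured calcitriol, within the range that DSPC can reach. That arm will then carry about thirty times more lipid, so give each arm its own empty liposome control at the corresponding lipid dose.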